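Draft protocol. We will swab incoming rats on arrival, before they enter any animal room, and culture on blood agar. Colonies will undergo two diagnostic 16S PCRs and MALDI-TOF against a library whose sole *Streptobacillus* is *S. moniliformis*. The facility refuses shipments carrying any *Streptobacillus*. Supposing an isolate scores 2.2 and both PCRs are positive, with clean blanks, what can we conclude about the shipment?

Comments. The supplier might blame infection on our own rooms, but sampling on arrival answers that.

The tests rely on features that unlisted relatives may share, and such features lump different populations together. Thus the monocyte marker CD14 also picks out some T cells in human liver. Here a sister species with about 89% genome identity can pass all three tests, even though distant species score poorly. Labs report mixed results, so anyone needing the species should check by sequencing.

For this to cause a wrong refusal, however, the mistaken organism would have to be admissible. A sister species is still a *Streptobacillus*, and the genus, which these results do establish, is all the policy asks about.

1. Run the tests as drafted.
2. Report "*Streptobacillus* sp. detected".
3. Refuse the shipment without waiting for sequencing.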